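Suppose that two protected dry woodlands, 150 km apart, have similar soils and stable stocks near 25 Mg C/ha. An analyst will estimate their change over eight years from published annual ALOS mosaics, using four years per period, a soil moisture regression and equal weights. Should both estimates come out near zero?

The sites occupy different parts of a product spliced from many dates. Splicing preserves differences between observation days, and subsequent balancing can leave errors that no longer match their original cause.

These woodlands could easily lie under different paths, in which case they may well disagree. If one retains a late-period excess of 0.5 dB, its backscatter rises by 12%, or 1.5% annually, with no growth at all. An early excess would suggest decline.

The regression offers no guarantee, because mosaic stripes may scarcely follow soil moisture, probably partly as a result of provider adjustment. The analyst should compute all 16 early–late change maps over the surrounding region and, in overlapping windows several paths wide, flag path combinations beyond the 10th–90th percentiles. After masking areas flagged in most windows, each year is weighted by its remaining pairs. Both estimates should then approach zero, unless a bias affects an entire period.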